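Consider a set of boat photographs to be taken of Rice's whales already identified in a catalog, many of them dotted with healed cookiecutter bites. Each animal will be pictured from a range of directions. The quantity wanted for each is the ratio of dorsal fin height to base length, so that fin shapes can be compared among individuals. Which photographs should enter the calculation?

Turning a fin away from broadside shortens its apparent base while leaving its height nearly unchanged. For a turn of θ, viewed from near sea level, base length L appears as about L cos θ. The measured ratio is therefore the true ratio divided by cos θ, which doubles it at 60 degrees. Oblique frames earn their place when sunken body scars identify a whale, but here identities are known and only the outline is measured. Use sharp, complete fins at or near broadside, as usual.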